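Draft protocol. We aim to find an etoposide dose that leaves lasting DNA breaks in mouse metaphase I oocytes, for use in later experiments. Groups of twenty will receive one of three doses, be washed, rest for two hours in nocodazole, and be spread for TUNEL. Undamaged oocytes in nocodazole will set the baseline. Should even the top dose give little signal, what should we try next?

Comments. The readout requires a protein to reach its target after an intervening treatment. Anything that covers the target meanwhile makes it seem scarce. Lipids spotted on a membrane, for instance, can lose their binding signal if blocking protein goes on first, possibly because it covers them.

Here the TUNEL enzyme must reach DNA ends after the rest in nocodazole. A weak signal could persuade you to raise a dose that was already sufficient.

Damaged bivalents recovering without microtubules become disorganised, and TUNEL can fall below that of repairing oocytes while damage persists. Treat this as probable under-detection. Both insults are needed, so neither your baseline nor freshly damaged oocytes would warn you. Before increasing the dose:

1. Collect undamaged, freshly damaged and recovered oocytes, with and without nocodazole.
2. Score the fraction of cruciform bivalents in each group.
3. Run comet assays on reserved oocytes, since lysis removes the need for enzyme access.
4. Choose the dose by the comet tails remaining at two hours.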